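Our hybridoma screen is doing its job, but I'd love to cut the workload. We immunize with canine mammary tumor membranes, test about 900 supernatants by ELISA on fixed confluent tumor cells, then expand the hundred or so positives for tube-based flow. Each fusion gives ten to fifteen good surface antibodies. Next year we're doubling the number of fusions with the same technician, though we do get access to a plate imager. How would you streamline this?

I'd replace the fixed-cell ELISA with live-cell staining on the imager, and expand only confirmed surface binders. Your biggest avoidable cost is growing a hundred hybridomas to keep a dozen. Many of the rest probably recognize intracellular proteins, which membrane preparations contain and fixation exposes. Others may bind extracellular matrix, which tissue membranes can carry and cultured cells deposit.

Seed tumor cells in black, clear-bottom 384-well plates at roughly 3,000 to 5,000 per well, aiming for 60 to 70% confluence the next day. A fusion fits on three plates. Add 20 µL of supernatant for 45 minutes at 4°C, wash gently, then add fluorescent anti-IgG Fc secondary at about 2 µg/mL for 30 minutes. Wash, fix and counterstain with Hoechst. Rank wells by median signal per cell, so that a few bright dead cells don't create hits, and inspect the best for membrane staining. Matrix binders can stain live cultures too, so pass over wells where the signal is mainly fibrils or patches between cells.

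Confirm the top twenty or thirty by flow in a 96-well V-bottom plate, using 50 µL from the original wells before expanding anything. Staining in plates saves time even if you must acquire from tubes. Mixing in dye-labeled normal canine cells gives you a specificity check in the same sample.

If the imager is confocal, try adding supernatant and secondary together and reading without washes, though you'll need to titrate the secondary because excess IgG can suppress the signal. If your cells wash off easily and you can borrow a cytometer with a plate loader, flow makes a good primary screen instead.

Run the old and new screens side by side on one fusion, setting the cutoff to retain your weakest good antibodies. Start saving supernatants now, including ELISA positives that failed flow, since they make the ideal test panel.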